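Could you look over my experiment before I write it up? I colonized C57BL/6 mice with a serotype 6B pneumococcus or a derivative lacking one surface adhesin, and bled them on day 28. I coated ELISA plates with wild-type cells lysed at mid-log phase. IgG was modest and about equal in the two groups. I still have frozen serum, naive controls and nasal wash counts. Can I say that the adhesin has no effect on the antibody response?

Hold that conclusion until you have tested the same sera on biofilm lysate alongside your current coating. Your mice responded to bacteria living in aggregates and biofilms, and mid-log cells supply some of those antigens poorly. That can lower the signal and make different responses look equal.

Start by finding out whether your 6B strain forms a substantial biofilm, because the extra signal depends on it. Wash and dry a 24-hour culture, apply 0.1% crystal violet, rinse, elute with acidified ethanol, and measure absorbance at 595 nm. If it performs poorly, add a strain that performs well.

Next, seed wild type at 1:100 into a 100 mm polystyrene dish of Todd-Hewitt broth plus 0.5% yeast extract. Give it 24 undisturbed hours at 37°C with 5% CO₂. Pour off the medium, rinse gently twice with PBS, scrape the layer into 1 mL PBS, and spin it down. Also pellet a fresh broth culture at an optical density of 0.3–0.5.

Treat the pellets identically, using Tris-buffered saline with 1% Triton X-100, supplemented with deoxycholate and SDS, at 37°C until they clear. Verify equal protein by BCA and gel staining. Coat at 2 µg/mL in PBS overnight at 4°C, with minimal, matched detergent.

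Run both mouse groups on these two wild-type lysates, titrating around 1:1,000 to avoid saturation. Your naive sera should stay low on each. An unencapsulated derivative will help you judge how much binding involves capsule.

For each mouse, report both background-subtracted values and divide the biofilm value by the broth value, flagging denominators near zero. If the groups separate only on biofilm lysate, check your nasal counts for unequal exposure before crediting the adhesin. If they match on both, your null result is better supported. Either outcome is possible, since the evidence covers few strains and even a biofilm-deficient mutant can induce normal reactivity.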